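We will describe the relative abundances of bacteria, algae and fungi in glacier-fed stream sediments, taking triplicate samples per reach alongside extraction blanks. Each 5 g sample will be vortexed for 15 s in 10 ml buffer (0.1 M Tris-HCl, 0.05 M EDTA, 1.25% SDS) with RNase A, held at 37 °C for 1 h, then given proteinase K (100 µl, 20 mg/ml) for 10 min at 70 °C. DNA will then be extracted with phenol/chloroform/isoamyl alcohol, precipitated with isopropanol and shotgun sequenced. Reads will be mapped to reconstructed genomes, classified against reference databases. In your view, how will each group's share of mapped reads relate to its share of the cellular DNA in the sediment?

Sequencing can only report DNA that the extraction releases. SDS and proteinase K dissolve membranes and digest proteins, which works well for most Gram-negative bacteria. Would they also open the tough-walled cells here? Neither breaks down chitin, glucan or cellulose, and 15 seconds of vortexing is no substitute for bead beating. Many fungal cells and spores, resistant algae and some Gram-positive bacteria will remain intact and be discarded with the sediment.

That loss falls unevenly on the very groups being compared. Triplicates will reproduce it, and blanks cannot reveal it. Mapping will probably widen the gap, because large eukaryotic genomes are harder to reconstruct and less well covered by databases. Add bead beating, check recovery with a whole-cell mock community spiked into sediment, and classify the unmapped reads too.

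As planned, bacteria will take a larger share of mapped reads than they hold of the cellular DNA, while fungi and probably algae will be under-represented, by amounts that these data alone cannot establish.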